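Lifetime imaging is meant to measure how long fluorescence lasts. In dim retinal images, you can fit small patches of pixels, or pool each cell's photons first. Both can pass the fit checks, yet pooling gives longer lifetimes, possibly because sparse counts miss the slow tail.

Brain imagers have a similar difficulty. Under ketamine, connectivity mostly rises if you regress out physiological signals, and mostly falls if you remove noise identified by its spatial pattern, possibly because different artefacts survive. In both fields, statistics computed inside one procedure cannot show how much the answer owes to that procedure.

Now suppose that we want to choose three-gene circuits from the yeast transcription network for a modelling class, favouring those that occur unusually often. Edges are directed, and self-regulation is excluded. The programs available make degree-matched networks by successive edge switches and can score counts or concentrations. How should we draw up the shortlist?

Any single run would give us one path through the possible networks and one way of scoring, and its error estimate would be blind to both. The score is like the imagers' processing choice. The path adds a further problem: each network inherits most of its predecessor, so a run can linger, understate the spread and promote an ordinary circuit. Unlike the imagers, we must also repeat the very same method.

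Even 10,000 switched networks can give very different significance next time. Run at least four seeds, compare histograms and verdicts, and add switches before and between samples if they disagree. Shortlist only what reproduces. And since concentration divides by all connected subgraphs of that size, a total that randomization changes, it can contradict the count. Choose counts beforehand for our question, and report both.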